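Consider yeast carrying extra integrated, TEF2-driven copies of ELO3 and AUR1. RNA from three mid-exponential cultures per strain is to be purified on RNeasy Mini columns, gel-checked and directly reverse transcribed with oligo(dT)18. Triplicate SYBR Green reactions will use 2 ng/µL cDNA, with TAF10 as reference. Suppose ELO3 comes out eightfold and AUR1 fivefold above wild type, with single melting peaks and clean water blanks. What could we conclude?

Let's ask what lets us treat this signal as RNA. In mammalian work, intron-spanning primers often exclude genomic DNA. These yeast genes lack introns, so DNA gives the same product and melting peak. We have no DNase step, oligo(dT) priming doesn't stop carried-over DNA amplifying, and water blanks can't detect it. The engineered strain also has extra gene copies, so we should size that contribution.

Growing yeast contain roughly fifty times more RNA than DNA, and the column removes most of the DNA. Suppose, roughly, that a tenth survives, giving 0.2 template strands per gene copy per cell, against perhaps two or more cDNA molecules from each native target. With transcription unchanged, we would then need over forty gene copies to read fivefold, and nearly eighty to read eightfold. A few integrated copies fall far short. Even if DNA dominated completely, the target ratios would only approach the copy-number ratios. Meanwhile, the strong TEF2 promoter readily explains increases of this size.

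DNA could also inflate TAF10, but similar carryover in both strains largely cancels. Background in the wild-type target signal would, if anything, tend to compress the increases.

We can reasonably conclude that both genes are overexpressed, ELO3 by about eightfold and AUR1 by about fivefold relative to TAF10. Before quoting those values as precise, we can run no-RT wells on the same RNA, where a five-cycle lag would put DNA at about 3% of the signal. Protein levels and enzyme activity would need their own measurements.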